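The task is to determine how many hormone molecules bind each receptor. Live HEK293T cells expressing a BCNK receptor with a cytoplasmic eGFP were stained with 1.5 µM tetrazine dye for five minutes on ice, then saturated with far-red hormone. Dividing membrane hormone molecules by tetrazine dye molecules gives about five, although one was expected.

Such ratios arise when hormone reaches nearly every receptor while dye reaches about one in five. Unlike the solution reaction, cell-surface labeling has a brief burst, lasting 1-2 minutes, and then advances very slowly. The denominator is therefore too small.

**Remedy.** Replace it with a calibrated receptor count. Restaining for longer or at 37 °C will recover little, and raising the dye concentration can harm the cells.

1. Obtain brightness B (count rate / particle number) for all three fluorophores by solution fluorescence correlation spectroscopy under imaging conditions. Pre-react the quenched tetrazine dye for 30 minutes with 500-fold excess BCNK.
2. Within a single membrane mask, convert unsaturated photon counts using N = mean counts / (dwell time × B).
3. Take N(eGFP) / 0.8 as total receptors. Divide the dye number by this for labeling efficiency, and the hormone number, corrected for unlabeled hormone, by this for occupancy.

**Verification.** A 1:1 ligand should fully occupy the unmodified receptor. Titrate the mutant, because BCNK can weaken binding. Low labeling is not found in every laboratory, so confirm it from your measured efficiency.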